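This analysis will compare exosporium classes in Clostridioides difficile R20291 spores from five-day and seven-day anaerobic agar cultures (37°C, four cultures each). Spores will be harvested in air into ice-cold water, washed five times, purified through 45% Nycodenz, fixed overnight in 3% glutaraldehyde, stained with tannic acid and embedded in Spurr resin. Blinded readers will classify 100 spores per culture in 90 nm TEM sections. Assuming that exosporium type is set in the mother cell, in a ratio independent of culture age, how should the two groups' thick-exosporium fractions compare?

Each culture will contribute one thick-exosporium fraction, giving four independent values per age. If type is fixed in the mother cell at a constant ratio, two more days of incubation may add spores but will not change the mix.

Preparation could create a difference only by altering or selecting the classes differently at the two ages. Mature spores tolerate air and cold water, and both groups receive the same washes, gradient and fixation. Oblique sections can exaggerate thickness, but spores lie at random orientations in both groups and the readers are blinded. Such effects could shift the absolute fraction slightly while leaving the comparison intact.

With 400 spores per group and an illustrative thick fraction of 25%, counting alone gives a standard error of roughly three percentage points for the difference. Gaps of up to about six points would therefore be unremarkable, and variation among cultures may widen that margin. The five-day and seven-day cultures should show the same thick-exosporium fraction within sampling error.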